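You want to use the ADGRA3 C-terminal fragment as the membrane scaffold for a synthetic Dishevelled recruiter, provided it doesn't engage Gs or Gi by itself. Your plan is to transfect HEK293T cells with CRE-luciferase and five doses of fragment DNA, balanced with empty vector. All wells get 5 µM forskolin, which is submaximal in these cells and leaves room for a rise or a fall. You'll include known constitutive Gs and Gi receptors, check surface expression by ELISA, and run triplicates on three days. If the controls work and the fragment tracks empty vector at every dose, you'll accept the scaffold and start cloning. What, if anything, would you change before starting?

The scaffold will be accepted on a flat result, so I need to consider how an active fragment could look like empty vector.

A saturated reporter would do it, but the forskolin dose is submaximal and the constitutive receptors will demonstrate movement in both directions. Failure to reach the membrane would do it, but the ELISA covers that. Total DNA is balanced, and five doses on three days should be enough to expose a consistent trend. Toxicity or promoter competition would more likely create a false decrease than a convincing flat line.

Reading a rise as Gs and a fall as Gi works well for receptors that mainly use one of them, as the two controls do. Here neither coupling has been excluded, and the fragment could have both. Removing an adhesion receptor's N-terminal fragment can expose its tethered agonist, and an active receptor of this family may engage several G proteins. The reporter sees only their net effect on cAMP.

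Would the titration separate them? It might if one pathway saturated earlier, but two weak activities could grow together with expression and stay within the noise at every dose. Both controls would still work, and I would accept a scaffold that violates both requirements. That balance might then shift in another cell type or after I alter the tail.

Pertussis toxin addresses this directly by uncoupling Gi, which should reveal any Gs activity it was masking. Leaving out forskolin also helps, since Gi has little cAMP production to suppress at baseline, while a small Gs contribution can stand out against the low background. Neither needs a new construct or readout.

I would keep the design and add two parallel versions of the titration, one without forskolin and one with forskolin after overnight pertussis toxin. Each gets its own identically treated empty vector and receptor controls, and the toxin should abolish suppression by the Gi control. I would start cloning only if the surface-expressed fragment tracks empty vector in all three conditions. Cancellation is only a risk, but with it addressed I would be fairly confident that a flat result means no meaningful coupling.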